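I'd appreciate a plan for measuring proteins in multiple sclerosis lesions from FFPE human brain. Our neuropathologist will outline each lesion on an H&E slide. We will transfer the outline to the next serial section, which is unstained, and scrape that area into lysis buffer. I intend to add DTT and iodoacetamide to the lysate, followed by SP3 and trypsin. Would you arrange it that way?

Yes. Reducing and alkylating ahead of SP3 causes heavy peptide loss when the FFPE brain section being digested is itself H&E-stained, and that calls for washing on the beads first. Your H&E slide only supplies the outline, so no stained tissue enters the tube.

Treat the lysate with 10 mM DTT for 45 minutes at 50 °C, then with 20 mM iodoacetamide for 45 minutes at 22 °C away from light. Bind to the beads, wash and digest, just as you intended.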